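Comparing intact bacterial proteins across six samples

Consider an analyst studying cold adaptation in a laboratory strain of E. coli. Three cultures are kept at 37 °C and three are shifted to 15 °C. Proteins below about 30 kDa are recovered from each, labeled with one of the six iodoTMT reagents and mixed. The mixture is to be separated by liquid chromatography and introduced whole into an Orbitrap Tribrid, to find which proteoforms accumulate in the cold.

The customary choice, borrowed from peptide work, is one stepped HCD scan at 30/40/50%, but it leaves most identified proteoforms without a full set of reporters. In intact proteins, efficient reporter release demands much more energy than useful backbone cleavage. Only about a quarter of cysteine-containing identifications may show every channel. The shortfall is easily overlooked, since the ratios that can be calculated may be accurate.

The remedy is to divide the work. Each precursor receives a CID scan at 25% normalized collision energy for identification and an HCD scan at 80% for quantification. Identifications fall by around 30%, but the quantified set becomes about twice as large. Only cysteine-containing proteoforms with six reporters are carried forward.

Recovery remains partial, and should be estimated beforehand:

Quantified count = identifications × cysteine-containing fraction × reporter completeness.

Reasonable initial values for the last two terms are 0.4 and 0.6. Because experience across instruments is limited, the analyst should determine both in a short pilot and regard the energies as starting points.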